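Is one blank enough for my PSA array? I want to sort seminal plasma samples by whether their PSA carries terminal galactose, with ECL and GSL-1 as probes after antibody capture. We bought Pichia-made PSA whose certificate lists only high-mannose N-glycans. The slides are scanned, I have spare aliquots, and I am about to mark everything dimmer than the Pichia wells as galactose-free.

**Top answer:** You could label galactosylated samples galactose-free. High-mannose yeast protein can bind ECL, GSL-1 and EEL, sometimes outshining true positives with the first two. Evidence is limited and labs disagree, so compare your Pichia wells with buffer-only spots.

Make negatives by digesting your own samples with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Verify removal, equal capture and near-buffer readings. Set each cutoff at the digested replicates' mean plus three standard deviations. Positives must exceed it and lose signal on digestion relative to a mock digest.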